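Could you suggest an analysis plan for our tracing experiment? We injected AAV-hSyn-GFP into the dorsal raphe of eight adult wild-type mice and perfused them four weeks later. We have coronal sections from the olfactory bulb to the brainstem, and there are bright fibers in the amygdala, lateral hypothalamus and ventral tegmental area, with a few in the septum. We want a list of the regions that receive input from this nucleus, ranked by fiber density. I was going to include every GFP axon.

Including every GFP axon is right for this experiment. It causes trouble when a Cre-dependent virus is used to claim that a projection is serotonergic. Such vectors can express in neighboring neurons without Cre, so the axons in each target must then be confirmed with serotonin and serotonin transporter staining. You used a general neuronal promoter in wild-type mice, and your question concerns the output of the nucleus. An axon belongs in your map whichever transmitter it uses.

I would follow the standard anterograde workflow.

1. Plot the GFP cell bodies through the midbrain of each mouse. Set aside animals with substantial labeling in the surrounding periaqueductal gray or the median raphe, because those areas have projections of their own.
2. Stain a regularly spaced series for GFP, processing the brains together so that faint fibers are equally detectable.
3. Align the sections to an atlas, drawing regional boundaries from anatomical landmarks.
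4. Inspect each labeled region at high magnification. Record winding, branching, beaded fibers as terminal fields, and list smooth, straight bundles as fibers of passage.
5. Sample each terminal field systematically with fixed imaging settings. Calculate density as total GFP axon length divided by the tissue volume sampled.
6. Divide each regional density by the sum of the densities for that mouse, so that large injections do not dominate the ranking.
7. Average these values across mice and rank the regions, showing the individual animals alongside the means. For the sparse septal fibers, state how many of the accepted mice have them.

Describe the finished list as the projections of dorsal raphe neurons, and show the injection sites so that readers can see which parts of the nucleus you covered. Your existing sections and the GFP stain are sufficient for that.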